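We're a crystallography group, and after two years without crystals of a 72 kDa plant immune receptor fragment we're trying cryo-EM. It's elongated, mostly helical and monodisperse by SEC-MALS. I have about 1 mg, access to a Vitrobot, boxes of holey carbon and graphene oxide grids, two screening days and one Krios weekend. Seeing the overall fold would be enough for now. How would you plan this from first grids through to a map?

I'd aim for a 6 to 8 Å map, enough to see helices and test an AlphaFold model. That is plausible but not assured at 72 kDa, so concentrate on getting thin ice and varied views.

- Before screening, run fresh SEC in about 20 mM HEPES pH 7.5 and 150 mM NaCl, without glycerol. Check a few micrograms by negative stain if you can, and flash-freeze half in small aliquots.
- Make about eight grids. Try glow-discharged holey carbon at 0.5 and 1.5 mg/mL, and at 4 to 5 mg/mL with 4 to 8 mM CHAPSO. Use graphene oxide at 0.05 to 0.2 mg/mL, skipping the normal glow discharge, which damages it. Start with 3 µL, 4 °C, 100% humidity and 3 to 5 second blots, waiting 30 seconds first for graphene oxide.
- On screening day one, find the thinnest ice that holds separate, full-length particles. Prefer open holes for contrast, and graphene oxide if they are empty or the protein is damaged.
- On day two, screen improved grids and collect a few hundred movies from the best two. Look for 2D classes with the right length, visible helices and several views around the long axis. Missing end-on views matter little. Save those exact grids for the Krios.
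- On the Krios, collect 8,000 to 12,000 movies at about 0.8 Å per pixel, 50 to 60 electrons per Å² and 1 to 2 µm underfocus, with the energy filter. Watch live 2D, and if one view dominates, test a 30 degree tilt before committing, since it costs signal.

In cryoSPARC, pick with elliptical blobs, then train Topaz on the good particles, using a box 1.5 to 2 times their length. Follow with multiclass ab initio out to about 6 Å, heterogeneous refinement and non-uniform refinement. Keep the prediction out of this so it stays an independent check, and test both hands when docking.

If open holes give truncated molecules and graphene oxide gives whole ones in one view, look for an intact minority in the open-hole data before tilting. Remove the dominant partial classes and repeat 2D with more classes. If full-length classes appear and add views, collect untilted on both grids and merge only the intact particles.

If day two gives only blobs, postpone the Krios and add a Fab or a tightly binding partner, such as the effector.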